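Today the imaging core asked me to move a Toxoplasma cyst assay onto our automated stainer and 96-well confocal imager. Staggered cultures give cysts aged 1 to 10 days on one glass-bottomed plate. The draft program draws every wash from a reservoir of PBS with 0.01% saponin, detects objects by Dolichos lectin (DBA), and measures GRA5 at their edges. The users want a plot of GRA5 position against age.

A cyst's response to detergent depends on its age, in a well just as on a coverslip. That shared reservoir could strip GRA5 from the oldest cysts, and the software would report inward movement.

I need a separate dispensing step after fixation and quenching: 0.01% saponin for 10 minutes, then washout. All later solutions for those wells must be detergent-free, so the main reservoir gets plain PBS.

That breaks the object detection, because pulsed cysts show no DBA at days 1 to 3. I will outline cysts in transmitted light and require a bradyzoite marker instead. Each age also needs two sets of companion wells, blocked for 30 minutes and stained with detergent throughout. Saponin at 0.01% will show walls on days 2 and 3. Triton X-100 at 0.2% will show day-1 walls and act as my extraction control.

I will plot edge-positive cysts divided by all imaged cysts, keeping treatments separate and reading localization from the pulsed wells. Loss seen only in the companions suggests extraction. I have not verified these timings with automated washing, so I will pilot days 1 and 10 and inspect the outlines myself.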